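Leftover bacteria and untransformed fungal threads litter the minimal-medium plates on which new fungal mutants are selected. Strains unable to make an essential nutrient should fail there, yet some grow, possibly on food from those bystanders. Their deficiency shows when they are purified and tested by themselves.

Potting compost carries its own unlisted supply. It contains enough zinc to sterilize wheat that lacks a zinc storage transporter, so plants yield no grain whether or not more is added. Fertility returns in sand and perlite with a very low zinc feed.

The mechanisms differ, but in both the condition labelled "nothing added" may contain plenty, and an important factor then seems irrelevant.

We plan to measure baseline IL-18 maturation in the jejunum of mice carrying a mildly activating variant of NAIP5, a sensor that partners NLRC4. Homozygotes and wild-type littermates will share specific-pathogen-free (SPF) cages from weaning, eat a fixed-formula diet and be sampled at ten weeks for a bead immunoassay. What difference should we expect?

These cages are our "nothing added" condition. Like the bystanders and the compost, normal gut microbes provide an input that we never ordered, inducing IL-18 in every animal. The difference may therefore be small or absent even if the variant is overactive, and a negative result would be inconclusive.

In one NLRC4 line, the microbiota probably masks just such an effect, since germ-free wild types lose nearly all intestinal IL-18 while mutants retain more. Whether a NAIP5 variant acts without bacterial ligands has to be tested, so compare the genotypes under both housing conditions.

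1. Transfer heterozygous embryos into germ-free foster mothers and intercross the offspring.
2. Keep littermates in isolators until harvest, checking sterility by culture and 16S PCR.
3. Collect flushed, whole jejunum from these mice and from age- and sex-matched SPF groups.
4. Assay all samples together, and blot to distinguish 18 kDa mature IL-18 from its 24 kDa precursor.
5. Subtract the SPF mutant-minus-wild-type difference from the germ-free one. A clearly positive value, with a much lower wild-type baseline, supports masking.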